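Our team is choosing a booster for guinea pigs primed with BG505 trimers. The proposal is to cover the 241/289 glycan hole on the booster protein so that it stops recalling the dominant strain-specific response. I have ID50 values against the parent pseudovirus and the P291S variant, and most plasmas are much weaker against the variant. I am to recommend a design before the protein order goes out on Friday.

A quick yes could buy us a booster that covers the wrong site. P291S adds the 289 glycan, but it also blocks antibodies to adjacent C3/V4, so these titers don't establish what dominates.

Before recommending anything, I need the parent run beside S241N, P291S and T465N individually, plus single removals of glycans 339, 363 and 392 and changes at 357–360 and 396. Known hole antibodies and a broadly neutralizing control go on the same plates. I'll flag mutants retaining under half the parent ID50.

If S241N reduces activity while the C3/V4 mutants mostly don't, the proposal has support, once footprints exclude fusion-peptide antibodies. If activity instead needs 357–360 or 396 together with glycans 339/392, and tolerates S241N, we should be discussing C3/V4. The residue changes alone won't settle that, since they also impair C3/465 antibodies. I'd favor C3/465 if T465N hurts too and both hole knock-ins are largely tolerated, though T465N is an unproven discriminator. Mixed patterns may mean several targets. The order should wait for this map.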